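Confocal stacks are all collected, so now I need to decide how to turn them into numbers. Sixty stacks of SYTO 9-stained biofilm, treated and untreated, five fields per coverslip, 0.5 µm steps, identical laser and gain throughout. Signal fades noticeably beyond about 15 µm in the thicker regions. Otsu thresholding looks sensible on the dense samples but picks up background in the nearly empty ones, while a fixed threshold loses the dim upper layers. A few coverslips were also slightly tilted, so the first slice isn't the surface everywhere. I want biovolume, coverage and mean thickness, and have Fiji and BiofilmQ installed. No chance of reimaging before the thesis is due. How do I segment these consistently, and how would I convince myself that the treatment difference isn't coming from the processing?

I'd correct for depth, then apply one fixed threshold to every stack. Otsu fails on nearly empty fields because it splits the histogram even when there's only noise.

First level the tilted stacks by fitting a plane to the glass, using BiofilmQ's substrate alignment, and check the results in XZ views. Confirm voxel sizes, subtract background and apply a small median filter. Estimate attenuation from the brightness of clearly cell-filled regions at each depth, since whole-slice means also fall as biomass thins. Apply that correction throughout in Fiji, capping it before noise becomes foreground.

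Set the threshold just above corrected background, perhaps its mean plus three standard deviations, and check overlays on about ten blinded stacks spanning sparse to dense. Then freeze the settings and batch process in BiofilmQ. Take coverage from the projected mask, and state whether mean thickness includes bare areas.

To test the result, rerun with the threshold 25% higher and lower, without depth correction, and using only the bottom 15 µm. If the effect keeps its direction and rough size, processing is unlikely to explain it. If not, lead with coverage and bottom-layer biovolume, and report thickness as a lower bound. Also compare cell brightness near the glass, since treatment can alter SYTO 9 staining.

Average the five fields per coverslip before doing statistics, accounting for which coverslips shared a culture.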